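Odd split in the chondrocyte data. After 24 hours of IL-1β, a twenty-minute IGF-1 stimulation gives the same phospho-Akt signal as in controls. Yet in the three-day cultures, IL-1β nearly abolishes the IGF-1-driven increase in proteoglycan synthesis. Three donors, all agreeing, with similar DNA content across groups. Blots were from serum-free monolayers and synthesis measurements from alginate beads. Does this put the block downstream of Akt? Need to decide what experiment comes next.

Not yet. The two results differ in culture format and duration, and a normal twenty-minute peak does not show that Akt signaling is sustained. Check also whether IL-1β stayed in the medium during that stimulation. Inhibition that needs ongoing cytokine signaling can fade after a rinse or serum starvation, though that may not apply here. My best bet is a slower effect of IL-1β, such as nitric oxide production or suppression of SOX9 and aggrecan, but impaired signaling in the beads remains possible.

Next, measure both endpoints in alginate, with the same donors and medium. Run control, IGF-1, IL-1β and both together, using your current doses. At 24 and 72 hours, measure phospho-Akt and total Akt in the ongoing cultures, and give parallel beads without prior IGF-1 an acute challenge, spiked into the existing medium so IL-1β stays present. If your original protocol removed it, add a washout arm for comparison. Sample at about 30 minutes and 4 hours, allowing for diffusion. Dissolve beads quickly in cold citrate with phosphatase inhibitors so the signal survives recovery.

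Alongside, measure synthesis, ACAN and SOX9 mRNA, and nitrite in the medium. Add an arm with 1 mM L-NMMA, since rescue would implicate nitric oxide. If you use sulfate incorporation, keep the pulse to about four hours and count both beads and medium, so that release is not mistaken for lower synthesis.

If Akt signaling fails in beads, look at IRS-1 and try des(1-3)IGF-1, which largely evades binding proteins. If it stays intact with IL-1β present while synthesis falls, the block is downstream or parallel. Reduced ACAN would then point toward transcription, while preserved ACAN would send you to translation or glycosaminoglycan synthesis.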